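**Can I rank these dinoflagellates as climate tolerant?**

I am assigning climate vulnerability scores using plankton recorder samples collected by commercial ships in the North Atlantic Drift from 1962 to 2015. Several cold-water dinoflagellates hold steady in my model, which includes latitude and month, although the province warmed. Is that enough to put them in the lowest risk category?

**Best answer:** Hold the scores until you have checked that your sampling locations warmed. Take one gridded temperature product and regress temperature on categorical month, centered latitude and year. Do this for your sampled cell-months, weighted like your plankton data, and again for the complete province. Compare the year coefficients and their intervals.

In the Drift, expect the sampled trend to be flat or cooling, possibly because routes moved into colder water. Adjusting for latitude cannot remove an east–west shift. If your samples never warmed, stable abundance does not demonstrate tolerance, so mark those species as undetermined.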